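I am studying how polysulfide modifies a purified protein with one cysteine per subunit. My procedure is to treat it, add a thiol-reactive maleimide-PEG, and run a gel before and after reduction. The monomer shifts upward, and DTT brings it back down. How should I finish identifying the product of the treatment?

Set aside some treated protein before adding PEG, and run it beside the other samples without reductant or boiling. Labeling can split sulfur-bridged subunits, so even an entirely covalent dimer can end up as a reversibly shifted monomer. Your shift supports added sulfur but leaves the starting form open.

Estimate crosslinking from that unlabeled lane as dimer intensity over total dimer and monomer intensity. Monomer alone supports a persulfide or longer chain. Dimer that vanishes upon labeling suggests a cleaved bridge. Until you have looked, report both possibilities.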